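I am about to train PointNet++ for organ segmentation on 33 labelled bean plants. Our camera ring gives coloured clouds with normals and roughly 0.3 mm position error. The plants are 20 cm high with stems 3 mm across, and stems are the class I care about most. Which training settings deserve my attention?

Most people keep coordinate jitter below stem thickness, but that can be ten times too weak to curb overfitting. Your best value may be 8 to 22 mm, which visibly wrecks the organs. After scaling to unit height and computing normals, test Gaussian σ of 0, 0.02, 0.04, 0.08 and 0.12, and higher if scores keep climbing. Redraw it independently per coordinate at each training load, without clipping, leaving colours, normals and labels intact. Choose within the plateau of stem F1 on clean validation clouds. Evidence is sparse, so confirm on unused plants.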